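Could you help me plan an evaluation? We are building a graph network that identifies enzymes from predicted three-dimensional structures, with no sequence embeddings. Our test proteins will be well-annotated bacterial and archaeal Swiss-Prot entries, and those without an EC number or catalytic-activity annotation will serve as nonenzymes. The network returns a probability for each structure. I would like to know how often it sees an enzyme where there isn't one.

Only about six in ten well-annotated microbial Swiss-Prot proteins that pass your filter have support for a noncatalytic role. Most of the others are uncertain, but some have suggestive or explicit catalytic annotations. Scoring every flag as a mistake therefore claims more than your labels show.

Have someone who hasn't seen the network's output grade all the test negatives. They should consult current names, families, EC numbers, reactions, catalytic Gene Ontology terms and cautions, using ordered rules that catch inhibitors, pseudoenzymes and noncatalytic subunits. Explicit catalytic annotation earns "enzyme", and a strong suggestion earns "likely enzyme". A supported noncatalytic role without catalytic evidence earns "nonenzyme", while thin or conflicting evidence is "uncertain".

Next, tabulate the count and mean probability per grade. With a sequence-embedding classifier, supported nonenzymes average lowest and the enzyme grade highest. That ordering isn't established for a structure network, so look at your own.

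Finally, see whether the flagged fraction falls materially without the two enzyme grades, which would show that it depends on doubtful labels. Publish the full-set figure as positive calls among proteins lacking enzyme annotation, accompanied by this comparison.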